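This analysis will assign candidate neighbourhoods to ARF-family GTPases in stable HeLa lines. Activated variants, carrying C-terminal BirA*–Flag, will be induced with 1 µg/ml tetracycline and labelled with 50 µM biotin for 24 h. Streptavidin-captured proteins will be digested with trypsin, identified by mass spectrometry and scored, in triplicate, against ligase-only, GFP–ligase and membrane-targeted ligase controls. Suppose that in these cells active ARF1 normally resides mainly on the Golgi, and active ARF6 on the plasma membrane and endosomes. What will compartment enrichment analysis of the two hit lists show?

If I follow a new ARF1 fusion, it is myristoylated at its free N-terminus, loaded with GTP and anchored on the Golgi. Unable to hydrolyse GTP efficiently, it lingers there, biotinylating neighbours for hours. ARF6 does the same at the cell surface and on internalised membrane. Lysis scatters those neighbours, but their labels are covalent.

My main concern is whether those locations survive a day of locked activity. Active ARF1 traps coatomer, stalls secretion and can vesiculate the Golgi, while active ARF6 accumulates surface-derived vacuoles. To overturn the result, though, each bait would have to acquire a largely different set of neighbours. A vesiculated Golgi still carries Golgi proteins, and ARF6 vacuoles still carry plasma membrane and endosomal proteins, which is what the annotations recognise.

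I also wonder whether excess cytosolic bait could blur the contrast. The soluble controls should remove most of that background, although the membrane control may cost ARF6 some real surface neighbours.

I therefore expect ARF1's list to be enriched for Golgi and coated-vesicle terms, with some ER–Golgi intermediate compartment, and ARF6's for plasma membrane, endosomes and cortical actin or junctions. Some trafficking proteins will be shared, but the two neighbourhoods should be clearly distinct.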